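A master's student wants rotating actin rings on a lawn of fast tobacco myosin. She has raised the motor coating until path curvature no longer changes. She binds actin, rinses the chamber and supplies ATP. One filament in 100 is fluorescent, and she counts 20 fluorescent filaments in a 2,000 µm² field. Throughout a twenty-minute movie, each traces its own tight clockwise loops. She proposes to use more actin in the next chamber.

Question 1. When does adding actin work against ring formation?

It does so when the surface is already well beyond the onset of collective motion, at several tens of filaments/µm². Filaments then tend to remain in streams along the perfusion direction, apparently stabilised by crowding, and rings come late and sparsely.

Question 2. Does that describe her chamber?

No, it does not. Her density is 20 ÷ (2,000 × 0.01), or 1 filament/µm². This is well below the 5–20 at which straight-gliding actin begins moving collectively, and her filaments loop independently. The ordinary reading is correct: they meet too seldom to organise.

Question 3. What should she do next?

She should add more actin, as proposed. About 15 filaments/µm² is a reasonable goal, and 2.4 µM F-actin is a starting concentration. She can keep her loading order and movie length, recount the filaments, and score stationary clockwise rings after ten minutes. The minimum density for rings is unknown, so an intermediate loading is also worth including.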